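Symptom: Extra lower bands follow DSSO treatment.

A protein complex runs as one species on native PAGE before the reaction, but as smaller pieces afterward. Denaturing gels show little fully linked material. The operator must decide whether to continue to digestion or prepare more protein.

These patterns can arise when DSSO links within subcomplexes but cannot bridge a small or lysine-free contact between them. Electrophoresis may then pull apart a complex that remains assembled in solution, so rejecting it can waste good protein. Dissociation can also be real. To distinguish the two, perform size-exclusion chromatography on treated and untreated samples, using the same column, physiological buffer and similar concentrations. Digest well-resolved fractions that elute with the intact control, whatever the gel showed. Remake the sample only if too little is recovered. Sparse bridging alone does not justify more reagent.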